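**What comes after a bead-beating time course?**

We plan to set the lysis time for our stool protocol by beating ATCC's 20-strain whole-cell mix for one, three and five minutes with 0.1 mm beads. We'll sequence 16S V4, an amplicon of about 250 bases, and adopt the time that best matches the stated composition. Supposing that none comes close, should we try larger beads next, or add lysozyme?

**Best answer**

Shearing is the usual worry with longer beating, but a target of 250 bases tolerates a good deal of it.

I would look instead at how every adjustment is being steered by one reference. A mismatch can come from the procedure or from the material used to test it. If the material is responsible, optimising rewards whichever setting introduces an opposite error, and that error stays when you move to real samples.

Your mix can return over 30% *Bacillus* against a nominal 6%, even with methods that work well on other material, and the other shares shrink accordingly. Nobody knows why. Cell walls would lead you to expect a shortage of this Gram-positive genus. By chasing the label, you could end up choosing a treatment because it recovers *Bacillus* badly.

So leave the beads and enzyme alone, and find out whether the miss belongs to the product. Put a second supplier's whole-cell mock, such as Zymo's eight-bacterium one, through all three times alongside it, at least in duplicate. Include blanks, and a matching DNA standard to expose errors after extraction. Compare observed and expected shares by genus, allowing for 16S copy number. Within threefold is reasonable for cells.

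If every setting severely distorts the ATCC mix in the same way but recovers the other, report that and choose your time on the other mock. If both fail throughout, examine the steps that all the treatments share.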